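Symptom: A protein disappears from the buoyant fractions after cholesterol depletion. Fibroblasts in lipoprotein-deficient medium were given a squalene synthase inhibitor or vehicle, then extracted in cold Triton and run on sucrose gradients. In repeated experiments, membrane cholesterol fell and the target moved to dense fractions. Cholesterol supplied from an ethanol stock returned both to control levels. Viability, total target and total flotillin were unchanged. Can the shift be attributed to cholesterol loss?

Yes, the ordinary interpretation is supported.

Depletion and rescue need extra scrutiny when cholesterol is removed with methyl-β-cyclodextrin. That reagent can also pull phosphatidylcholine and sphingolipids from membranes, sometimes with little apparent change in bulk cholesterol. Loading cholesterol may then compensate for their absence. Reports of this are inconsistent, so anyone using cyclodextrin should check those lipids in their own system.

These fibroblasts, however, were depleted by inhibiting synthesis, and they never encountered cyclodextrin. There is no cyclodextrin extraction to investigate. Reducing synthesis is, in fact, the independent test you would use to confirm a cyclodextrin result.

Action: Continue with the usual analysis. For the target and flotillin, divide buoyant signal by the signal summed over the entire gradient. Plot those shares for vehicle, inhibitor and add-back beside cholesterol per milligram of membrane protein, showing the independent replicates. Report that the results support a cholesterol-dependent association with detergent-resistant membranes. Any claim that the shift alters the protein's function needs its own evidence.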